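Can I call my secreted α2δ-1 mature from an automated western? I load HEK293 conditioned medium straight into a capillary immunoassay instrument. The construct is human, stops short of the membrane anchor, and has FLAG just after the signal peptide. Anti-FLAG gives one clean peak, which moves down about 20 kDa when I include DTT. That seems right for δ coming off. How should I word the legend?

Best answer: Give the two apparent sizes and say that processing is undetermined. Your protein is probably mostly uncleaved. For unexplained reasons, this soluble form can speed up on reduction by about as much as losing δ would predict. Your instrument also separates by mobility in SDS, and your FLAG stays on the large species whether or not δ leaves.

The most useful change is the antibody. Probe both conditions with anti-δ, or make a C-terminally tagged version. If the big reduced peak still lights up, it contains uncleaved chains. Use a separation range that also captures free δ, which runs around 25 kDa on gels when tagged. A little signal there beside a strong large peak suggests only slight processing.

Then purify some protein and get linear MALDI-TOF masses of desalted portions with and without reduction. A cleaved molecule sheds about 11 kDa plus its δ glycans, while a single chain stays essentially the same. Should the antibody and masses disagree, redo the reduction with denaturant, since surviving disulphides can hold cleaved chains together.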